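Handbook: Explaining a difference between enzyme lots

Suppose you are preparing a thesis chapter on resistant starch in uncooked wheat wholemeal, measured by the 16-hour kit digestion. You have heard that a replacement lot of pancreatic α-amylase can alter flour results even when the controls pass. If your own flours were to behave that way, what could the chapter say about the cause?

1. State the effect plainly. Lot alone can double wholemeal readings while kit controls and purified high-amylose bread wheat starch scarcely change, so passing controls cannot establish comparability.
2. Write that wholemeal composition or structure probably hinders digestion by some lots, since purified starch can escape.
3. Offer a flour inhibitor, or differing true amylase or side activities, only as possibilities, because a shift does not identify its mechanism.
4. Report comparisons within one named lot, which removes the lot difference. Switch or pool only after both lots agree on each kind of wholemeal.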